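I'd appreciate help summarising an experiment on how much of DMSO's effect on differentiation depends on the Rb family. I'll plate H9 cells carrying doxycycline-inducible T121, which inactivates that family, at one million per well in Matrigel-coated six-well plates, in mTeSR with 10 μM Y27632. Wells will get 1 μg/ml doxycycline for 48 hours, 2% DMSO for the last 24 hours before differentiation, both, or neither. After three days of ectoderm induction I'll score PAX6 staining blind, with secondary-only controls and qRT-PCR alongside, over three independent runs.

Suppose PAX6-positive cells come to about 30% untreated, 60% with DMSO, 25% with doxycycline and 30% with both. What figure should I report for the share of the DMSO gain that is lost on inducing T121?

Each DMSO effect needs its own baseline. Without doxycycline, DMSO raises PAX6-positive cells from 30% to 60%, a gain of 30 percentage points. With doxycycline, it raises them from 25% to 30%, a gain of 5 points. The loss is therefore 25 of 30 points. Comparing the combined treatment directly with untreated cells would wrongly suggest complete loss.

One concern is that T121 might simply impair differentiation, shrinking any gain in proportion. However, doxycycline alone lowers the baseline by only a sixth. If DMSO still doubled that baseline, the combined wells would reach 50%, well above the 30% supposed. On a relative scale, the gain falls from 100% to 20%, an 80% loss, so the choice of scale barely matters.

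Another concern is that doxycycline itself could block the response. It would have to remove most of the DMSO effect while scarcely changing basal differentiation, which is unlikely at 1 μg/ml for 48 hours. Parental H9 cells given the same treatments would confirm this.

The figure to report is about 83%, calculated as (30 − 5)/30, or roughly four fifths given the precision of the counts. Give the four underlying percentages and the spread across the three runs, since the residual 5-point gain may not be distinguishable from zero. Describe it as the share of the DMSO gain lost on T121 induction. The remainder need not be independent of the Rb family, because inactivation may be incomplete.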